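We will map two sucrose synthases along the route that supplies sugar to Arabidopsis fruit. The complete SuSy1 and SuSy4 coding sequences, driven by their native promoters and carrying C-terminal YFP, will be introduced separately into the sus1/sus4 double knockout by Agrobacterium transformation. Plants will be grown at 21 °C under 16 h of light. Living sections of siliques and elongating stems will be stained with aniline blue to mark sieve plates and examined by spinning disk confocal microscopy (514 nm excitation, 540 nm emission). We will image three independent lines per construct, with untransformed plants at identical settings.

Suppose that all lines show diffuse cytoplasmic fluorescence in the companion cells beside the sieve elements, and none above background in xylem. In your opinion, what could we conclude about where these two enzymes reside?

The design is well suited to a question about location. Native promoters and complete coding sequences should approximate normal expression, and the double knockout removes competition from the untagged enzymes. Agreement among three independent lines makes an insertion-site effect unlikely, while untransformed plants at identical settings account for autofluorescence. Aniline blue identifies the sieve elements, allowing their neighbours to be assigned, and it is barely excited at 514 nm.

One might wonder whether diffuse fluorescence reflects YFP cleaved from the fusion. For that to mislead us about cell type, the tag would have to accumulate somewhere other than where the enzyme is made. Free YFP is small enough to pass from companion cells into sieve elements and travel with the sap, so cleavage would tend to spread the signal, and would not explain its concentration in companion cells. Sucrose synthase is also a largely soluble enzyme, so a cytoplasmic distribution is what an intact fusion should give. There is no good reason here to doubt the pattern.

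We could conclude that SuSy1 and SuSy4, as reported by these fusions, reside in the cytoplasm of phloem companion cells in siliques and elongating stems, with neither detectable in xylem under these growth conditions. That places both enzymes beside the sieve tubes supplying the fruit, consistent with a role in cleaving sucrose to support companion cell metabolism.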